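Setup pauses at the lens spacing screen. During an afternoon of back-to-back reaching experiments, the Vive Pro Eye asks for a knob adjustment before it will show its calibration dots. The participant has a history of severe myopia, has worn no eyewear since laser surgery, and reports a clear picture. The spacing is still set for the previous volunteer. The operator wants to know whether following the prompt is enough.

Yes, follow the prompt. Turn the spacing knob until the indicator shows a match, complete calibration, and validate on known targets as you normally would. When someone wears glasses, a stalled calibration warrants removing the headset, because frames can bend its rubber flaps across the infrared illuminators while leaving the picture clear. This participant has no frames to do that, and a former prescription has no bearing on the fit. The headset is simply still adjusted for someone else's eyes.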